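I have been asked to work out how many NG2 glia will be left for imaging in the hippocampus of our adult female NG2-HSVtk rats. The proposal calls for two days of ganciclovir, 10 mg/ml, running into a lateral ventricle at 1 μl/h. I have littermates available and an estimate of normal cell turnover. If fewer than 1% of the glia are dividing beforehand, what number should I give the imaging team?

Resting turnover cannot tell me how many cells will die once killing starts. In adult males of this line, the regimen eliminates over 99% of hippocampal NG2 glia and badly damages neurons, despite so little baseline division. That isn't established for females, and results differ between labs, so I need our own measurement. I'll infuse transgenic sisters with drug or vehicle for two days and compare infused-side hippocampal densities of NG2+/Olig2+ cells, which excludes pericytes. I'll warn the team that almost none may remain, then give them the measured number.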